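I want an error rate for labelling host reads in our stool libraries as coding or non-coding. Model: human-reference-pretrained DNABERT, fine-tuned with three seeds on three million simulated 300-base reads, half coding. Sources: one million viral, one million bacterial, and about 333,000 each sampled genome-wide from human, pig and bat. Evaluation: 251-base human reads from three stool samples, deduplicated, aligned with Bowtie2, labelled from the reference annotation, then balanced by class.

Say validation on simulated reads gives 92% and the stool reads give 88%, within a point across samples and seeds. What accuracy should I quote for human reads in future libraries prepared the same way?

My first thought is that the model has already seen the human genome. Pretraining covered the reference, and fine-tuning included roughly 100 Mb of human sequence, which could overlap a good share of the small coding portion. Some memorisation is therefore possible. But would it inflate the number being asked for? That would require the test reads to be more familiar to the model than future reads will be. Both come from essentially the same genome through the same preparation, so any benefit carries over. It would matter for a claim about unfamiliar species, which isn't being made here.

Next I wonder about the balancing. Real host reads will be overwhelmingly non-coding, so raw accuracy in a whole library will mostly track the non-coding recall. That will be near 88% if the two classes perform similarly, which the existing confusion matrix will show. Precision is a separate matter: with 88% recall in both classes and roughly 2% coding reads, only about 13% of coding calls would be right. This affects how I describe the figure, without undermining the measurement.

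The stool evaluation already includes the shorter reads, real sequencing errors and library biases, and it is stable across samples and seeds. The 92% describes a different, simulated mixture of species.

I would quote about 88% balanced accuracy, or 12% balanced error, for alignable human reads in stool libraries prepared this way, with the two per-class recalls alongside it.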